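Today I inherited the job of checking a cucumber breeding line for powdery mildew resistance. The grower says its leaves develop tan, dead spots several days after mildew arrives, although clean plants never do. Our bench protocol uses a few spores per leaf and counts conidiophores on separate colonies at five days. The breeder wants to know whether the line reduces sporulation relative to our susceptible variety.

Those late spots change my plan. This fungus feeds on living tissue, and with few spores the spotting may start only after I have counted. I could wrongly call a useful line susceptible.

I will start from about 100 conidia/mm² and a day-seven harvest. Those values come from limited Arabidopsis work, so I need a cucumber pilot to find lesion onset and set harvest about three days later.

Both varieties get inoculated together, with agar-coated coverslips to verify deposition. I will stain leaves from at least ten plants each with trypan blue and count mature conidiophores in five random fields per leaf, retaining dead and empty ones. Merged colonies cannot be scored individually, so each plant's value is its count divided by the total mm² examined. Then I will repeat the inoculation.

I also want uninoculated controls and a set at 1 conidium/mm² to reveal earlier resistance. Similar late counts will convince me only if spotting was well established beforehand. Lower counts would support resistance, though its cause would remain open.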